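What can a perfectly accurate total leave out?

Microbiologists measure biofilm by staining a well and dissolving all the dye. That adds the ring at the air surface to the film on the bottom. Oxygen-free respiration can enlarge mainly the bottom film, and when the ring is heavy, the total hardly moves.

Anatomists have a similar difficulty telling male from female fruit fly brains. Certain upper regions are markedly larger in males, but they don't follow the traditional compartments, so measurements of those compartments overlook them. In both cases, the unit of measurement mixes something that differs greatly with something that doesn't.

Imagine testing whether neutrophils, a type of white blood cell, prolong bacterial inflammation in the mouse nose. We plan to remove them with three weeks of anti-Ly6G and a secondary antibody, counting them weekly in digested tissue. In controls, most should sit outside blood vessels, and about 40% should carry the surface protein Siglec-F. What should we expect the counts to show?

The neutrophil count is our dissolved dye or traditional compartment, with two populations inside it. If the Siglec-F+ cells behaved like the responsive bottom film and vanished, while the others stayed put like the ring, the count would drop just 40%. We would describe a mediocre depletion and miss a complete one.

Such unevenness can occur: over weeks, this treatment can reduce Siglec-F+ cells more consistently than Siglec-F− cells. The analogies don't explain why, and the cause is unknown. Results also vary among laboratories, so check it in your own mice. These populations are intermingled, so they must be separated by marker instead of location. Stain for Siglec-F, then for Ly6G inside the cells, since treatment masks it on the surface. Report both subsets against matched controls on days 7, 14 and 21, and interpret the inflammation according to which actually fell.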